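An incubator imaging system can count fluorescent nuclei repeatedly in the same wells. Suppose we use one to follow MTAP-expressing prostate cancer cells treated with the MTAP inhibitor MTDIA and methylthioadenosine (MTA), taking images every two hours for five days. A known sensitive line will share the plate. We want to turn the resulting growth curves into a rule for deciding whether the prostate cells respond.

A verdict drawn from those five days would label a slow responder resistant. Prostate lines under MTDIA plus MTA look insensitive at four to six days and show nanomolar sensitivity by day 12.

To see why, let g(t) be the net growth rate with MTA alone and h(t) the rate with both compounds. Each population grows exponentially at its own changing rate, so from equal seeding their ratio is

R(T) = exp(−∫₀ᵀ [g(t) − h(t)] dt).

While the accumulated difference is small, R stays near one, just as it does for true resistance. More frequent images cannot reveal a difference that has yet to develop. The control line has its own g and h, so its early decline sets no deadline for the prostate cells.

We must therefore increase T. Image vehicle, 100 nM MTDIA, 20 µM MTA and combination wells for 12 days, renewing treatments every 48 hours. Replate every four days to prevent crowding, correcting counts for any fraction discarded. Divide the final combination count by the MTA-only count, and score the line as responsive if R(12) is clearly below one.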